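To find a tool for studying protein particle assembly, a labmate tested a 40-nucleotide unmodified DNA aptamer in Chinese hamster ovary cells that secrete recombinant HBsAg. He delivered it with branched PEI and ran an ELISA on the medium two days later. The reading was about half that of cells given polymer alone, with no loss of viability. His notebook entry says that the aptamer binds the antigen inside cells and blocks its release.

That conclusion could credit the aptamer for something any 40-mer might do. Short DNA bound to branched PEI can roughly halve HBsAg output from healthy hepatoma cells, an effect that polymer alone misses. Whether hamster cells respond likewise needs checking.

He should deliver a nonbinding, unmodified, single-stranded 40-mer at the same dose and PEI-to-DNA ratio. Assuming the effects multiply, specific inhibition is 1 − (aptamer signal/nonbinding signal). He should show both against untreated cells and repeat with another carrier, confirming uptake. Equal suppression by both DNAs would leave his claim unsupported.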